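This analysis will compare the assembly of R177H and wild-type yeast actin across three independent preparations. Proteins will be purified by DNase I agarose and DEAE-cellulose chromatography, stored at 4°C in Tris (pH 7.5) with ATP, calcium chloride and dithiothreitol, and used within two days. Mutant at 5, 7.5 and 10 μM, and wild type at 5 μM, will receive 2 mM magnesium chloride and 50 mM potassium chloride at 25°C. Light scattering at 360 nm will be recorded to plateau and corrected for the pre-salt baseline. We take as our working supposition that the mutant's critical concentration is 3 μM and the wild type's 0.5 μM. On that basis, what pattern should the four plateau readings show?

Scattering reports any large particle, so salt-induced clumps of mutant actin could raise the signal and would survive baseline subtraction. To distort the comparison, however, a substantial share of the protein would have to aggregate under mild, standard polymerization conditions. That is unlikely for actin folded well enough to bind DNase I, kept with ATP, calcium and reductant, and used within two days. The concentration series also guards against it, since nonspecific clumping has no reason to give both a sharp threshold and the wild type's signal per micromolar of polymer.

Plateaus will therefore be read as proportional to total actin minus the critical concentration. The mutant should form 2, 4.5 and 7 μM polymer at 5, 7.5 and 10 μM, and the wild type should form 4.5 μM. Assuming similar scattering by both kinds of filament, mutant readings should be roughly 0.44, 1.0 and 1.56 times the wild-type reading. In each preparation, 7.5 μM mutant should match 5 μM wild type, and the three mutant plateaus should lie on a straight line extrapolating to zero at 3 μM.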